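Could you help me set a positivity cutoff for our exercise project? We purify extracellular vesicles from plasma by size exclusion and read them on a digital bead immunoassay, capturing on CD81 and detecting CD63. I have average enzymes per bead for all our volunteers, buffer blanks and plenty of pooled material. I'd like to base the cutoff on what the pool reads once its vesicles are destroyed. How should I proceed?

Your cutoff depends mostly on how you destroy them. Use extended sonication without detergent. Tween-20 is the convenient choice, but at 15% it can nearly triple the signal, probably because each vesicle yields several fragments carrying both CD81 and CD63. A cutoff built on that could classify good samples as negative.

1. Divide the pool into matched aliquots.
2. Keeping them cool, sonicate for 0, 5, 10, 20 and 30 minutes. Expect to need about 20, since brief treatment may leave pieces with both markers.
3. Assay equal inputs beside a blank. From average enzymes per bead, calculate the remaining fraction: (treated − blank)/(untreated − blank).
4. Take the shortest time at which the signal levels off near the blank.
5. If you can, run CD81-only and CD63-only assays, because damaged epitopes would also lower the reading.

Then prepare independent replicates at that duration and base your cutoff on their mean and spread. The evidence for 20 minutes is limited and sonicators vary, so let your own time course decide.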